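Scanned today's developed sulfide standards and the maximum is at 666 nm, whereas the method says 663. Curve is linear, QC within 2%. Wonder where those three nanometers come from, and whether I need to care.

You don't need to care. Methylene blue has a broad absorption band, so reading 3 nm from the top costs very little signal, and standards and samples are affected equally. Your linear curve and QC within 2% show that the assay is working.

The exact maximum depends a little on the solution, including its acid and salt content, which is one reason published methods use anything from about 660 to 670 nm. Instruments also commonly differ by a nanometer or so, and scan interval and noise can move the point that the software picks on a rounded peak.

Keep reading at 663 nm and note today's maximum in your records. If you're curious, a holmium oxide standard or the instrument's deuterium line check at 656.1 nm will show whether the offset is instrumental, but there's no need to hold up your samples for it.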